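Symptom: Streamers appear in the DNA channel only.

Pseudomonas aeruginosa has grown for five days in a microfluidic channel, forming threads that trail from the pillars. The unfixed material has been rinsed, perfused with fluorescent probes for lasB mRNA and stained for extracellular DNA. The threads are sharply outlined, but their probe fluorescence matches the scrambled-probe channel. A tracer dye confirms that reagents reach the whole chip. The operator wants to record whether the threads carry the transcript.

Recording the transcript as absent could be a false negative. Probes can reach a thread and still fail to pair with its RNA, because the DNA bound to that RNA obstructs them. Intact threads can look blank with or without lasB.

Remedy: Expose the RNA by limited digestion in fresh, parallel channels.

1. Introduce RNase-free DNase I at 0, 0.02, 0.05 or 0.1 mg/mL in a buffer containing magnesium and calcium.
2. Stop the pump and hold the chip at 37°C for half an hour.
3. Flush slowly with nuclease-free water, since weakened threads may tear, then equilibrate, hybridise and stain.
4. Adopt the smallest concentration at which threads are both labelled and continuous. The likely window is 0.05–0.1 mg/mL, and several times more can destroy matrix and signal together.
5. Repeat the scrambled-probe and knockout controls at that concentration.

Caution: This window comes from work on static cultures and is not established for streamers. Photograph the same threads before and after treatment to check that they survive, and compare only channels that were digested alike.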